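It is easy to blame the strain when a protein-producing yeast survives poorly at near-zero growth. Yet the same strain can do worse simply because it waited longer in slow continuous culture beforehand, although every culture had reached steady state. The mechanism is unknown.

Probiotic E. coli can be misjudged too. A strain that dies in blood serum after growth in rich broth may multiply there after growth in minimal medium, which better matches gut-grown cells. This is also unexplained. In each case, an apparent property of the strain partly reflects its upbringing.

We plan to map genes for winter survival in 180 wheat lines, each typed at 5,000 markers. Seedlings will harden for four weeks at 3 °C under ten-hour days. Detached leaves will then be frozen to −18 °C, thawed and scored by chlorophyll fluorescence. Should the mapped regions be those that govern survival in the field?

| Part | Yeast | E. coli | Wheat |
|---|---|---|---|
| Preparation | Holding time | Medium | Hardening |
| Challenge | Scarce sugar | Serum | Freezing |
| Possible error | Strain blamed | Safety overstated | Survival genes missed |

The wheat is nearest to the bacteria, because its preparation is uniform but unlike real life. These seedlings never freeze before the test. Expect scores that probably track survival poorly, and a map that may miss important regions. Evidence on chamber plants is thin, and the idea that leaf membranes need natural freezing remains unproven.

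Leaf fluorescence predicts survival better after weeks of field frost than after hardening alone. Grow the population at a cold site, and collect ten undamaged leaves per line in late winter, before spring growth. Before mapping, correlate line means for reaction-centre density, trapping and electron transport with dissipation, all per cross-section. Expect roughly −0.4 to −0.8. Positive or mixed signs call for later sampling, and important findings still need whole-plant regrowth tests.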